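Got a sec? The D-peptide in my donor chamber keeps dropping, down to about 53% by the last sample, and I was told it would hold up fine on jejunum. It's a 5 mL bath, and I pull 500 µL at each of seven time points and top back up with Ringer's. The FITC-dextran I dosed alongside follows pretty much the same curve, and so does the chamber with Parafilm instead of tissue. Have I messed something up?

No, that's just dilution from sampling. Each pull replaces 10% of the bath, and your seventh sample follows six top-ups, so you'd expect 0.9 to the sixth power, or 53%. The matching FITC-dextran and Parafilm curves agree, so your peptide is holding up fine.

1. To correct this run, divide your seven concentrations by 1, 0.9, 0.81, 0.729, 0.656, 0.590 and 0.531, respectively. They should come out roughly flat.

2. If you're calculating permeability, use the measured average donor concentration for each interval, since that's what the tissue saw, and account for any receiver sampling too.

3. Next time, take 50 µL donor samples or sample the donor only at the start and end, which keeps the concentration nearly constant.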